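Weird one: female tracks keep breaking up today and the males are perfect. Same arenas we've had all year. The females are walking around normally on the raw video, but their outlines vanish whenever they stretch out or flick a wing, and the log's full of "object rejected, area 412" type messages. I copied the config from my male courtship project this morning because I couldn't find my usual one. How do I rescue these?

The male config's maximum object area is almost certainly too low for your females. They're larger, so stretching or flicking a wing pushes them over the limit and the tracker discards them. Your videos are fine and just need retracking.

- Save a copy of the config and check that its upper area limit sits just below the rejected values, such as 412.
- Measure single females in a few extended poses and set the maximum about 20% above the largest. Around 500 is a reasonable first try, but keep it below the area of two touching flies if you can.
- Test a minute of the worst video, including a close encounter. The rejections should stop without pairs being counted as one fly.
- Rerun all of today's videos from the raw files, since interpolating the gaps would lose real behaviour. Include the males if you're comparing sexes.

If gaps remain, check for length or shape limits carried over from the courtship project. If pairs start merging, tighten the intensity threshold so it picks up the dark body without the paler wings.

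Also check the copied scale, frame rate and expected fly number, which can be wrong without any warning. Your usual config may be saved alongside an older tracking output, so look there before tuning by hand.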